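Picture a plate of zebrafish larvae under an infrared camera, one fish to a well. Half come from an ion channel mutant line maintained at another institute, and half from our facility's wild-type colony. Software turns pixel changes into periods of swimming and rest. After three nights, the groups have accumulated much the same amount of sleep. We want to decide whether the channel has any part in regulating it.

A sleep total reflects an animal's entire genome. These colonies have bred separately, so a variant that increases rest could be offsetting a mutation that reduces it. Filling another ten plates would leave that bias intact.

You can see the principle in C. elegans. As supplied by the stock center, ceh-17(np1) has roughly normal quiescence during lethargus, its molting sleep. It also carries fln-2(ot611). Genotype it, outcross it, and a deficit appears. Because crossing removes many variants, fln-2 is only the candidate suppressor.

That does not establish masking in our fish, so we check. We cross the line to our wild type for several generations, genotyping carriers, and then mate heterozygotes. We record homozygous mutants, their wild-type siblings and the imported line on the same plates.

Next, we pair every sleep bout with the active period before it and ask whether genotype changes the slope, treating bouts as grouped within fish. Normal worms sleep longer after prolonged movement, while ceh-17 worms do this poorly in either background. Our wild-type siblings will show whether the test transfers to fish. Only then do we interpret the totals.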